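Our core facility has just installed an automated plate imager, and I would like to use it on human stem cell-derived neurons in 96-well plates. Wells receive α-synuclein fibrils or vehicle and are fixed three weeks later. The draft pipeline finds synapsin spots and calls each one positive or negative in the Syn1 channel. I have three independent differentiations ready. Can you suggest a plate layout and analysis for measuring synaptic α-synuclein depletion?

Build the plate around sister wells stained for different parts of the protein. The imager cannot distinguish absent α-synuclein from aggregated α-synuclein whose Syn1 site, residues 91–99, is covered.

For each condition and differentiation, assign wells to Syn1, to an antibody against residues 130–140, and to pSer129 to verify seeding. Keep these three apart to prevent competition and cross-detection, and include synapsin throughout. Reserve negative-control wells, preferably knockout neurons, to establish one unchanging cutoff per antibody.

Have the software find spots from synapsin only, then export their density and background-corrected brightness. Average within each differentiation and calculate 100 × (1 − fibril mean / vehicle mean) separately for the two epitopes. Put those estimates first, as yes-or-no calls can turn moderate fading into apparent wholesale disappearance.

Trust depletion that appears at both epitopes, and regard a Syn1-only surplus as potentially hidden protein. That interpretation is tentative, so confirm that vehicle wells give comparable positive fractions and try other cutoffs. C-terminal clipping can also reduce signal, and determining solubility would require biochemical fractionation.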